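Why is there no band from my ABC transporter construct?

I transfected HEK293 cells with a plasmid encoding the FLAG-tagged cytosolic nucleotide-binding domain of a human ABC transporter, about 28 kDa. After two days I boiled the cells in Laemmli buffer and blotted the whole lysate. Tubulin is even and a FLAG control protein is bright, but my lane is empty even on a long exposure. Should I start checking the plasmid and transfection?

Yes, start there. With a missing transporter band, it is worth asking whether the expressed protein is very hydrophobic and crosses the membrane many times. Such proteins can disappear after warming in SDS, sometimes even at 37°C, and deserve a fresh room-temperature preparation before other troubleshooting. Your plasmid, however, encodes only the cytosolic domain. It has no transmembrane helices, so boiling is appropriate and you can keep your sample preparation.

Sequence the insert and its junctions, confirming that the tag is in frame and that there is no premature stop. A domain cloned from the middle of a gene needs its own start codon in a good Kozak context, which is easy to overlook. Next, check delivery by cotransfecting a fluorescent reporter. If both are fine, look for the transcript by RT-PCR on DNase-treated RNA, with a control lacking reverse transcriptase. Isolated domains sometimes fold poorly and are degraded, so if the message is present, try a brief proteasome inhibitor treatment or different domain boundaries.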